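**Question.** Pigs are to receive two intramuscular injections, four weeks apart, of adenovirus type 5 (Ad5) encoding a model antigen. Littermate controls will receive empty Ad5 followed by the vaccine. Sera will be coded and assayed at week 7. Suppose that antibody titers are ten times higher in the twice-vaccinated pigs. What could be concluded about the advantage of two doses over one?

**Model answer.** The control pretreatment exposes animals to the vehicle of their later vaccine. An immunogenic vehicle can provoke defenses that obstruct its own reuse, so these controls may not represent a single vaccination.

The tenfold gap shows that antigen in the first injection matters among Ad5-exposed pigs. It could exaggerate the advantage over one dose, because the empty vector may have lowered control titers.

In mice, empty Ad5 is not neutral: it usually diminishes subsequent antibody and CD8 responses to Ad5-encoded antigens, though antibodies sometimes increase. Laboratories report conflicting results, and the effect in pigs must be checked.

Include a buffer-then-vaccine group, matched for vaccine dose, route and timing, as the primary comparator. Subtract its mean log titer from that of the two-dose group for the total benefit, and from that of the empty-first group for the vector effect. Use two-sided confidence intervals, and assess any T-cell or protection outcome separately.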